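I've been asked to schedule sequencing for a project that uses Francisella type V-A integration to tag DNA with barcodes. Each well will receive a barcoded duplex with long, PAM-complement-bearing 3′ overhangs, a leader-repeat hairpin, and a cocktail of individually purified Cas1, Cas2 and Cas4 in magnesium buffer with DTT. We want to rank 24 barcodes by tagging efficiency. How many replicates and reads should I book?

Read depth only helps if there are junctions to count. This cocktail presents raw material to a finishing enzyme and a joining enzyme at the same moment. In such arrangements the joiner can prevent the finishing, whether by acting on the other protein or by sheltering the material, and replication merely repeats the failure.

Our barcodes can't be joined until Cas4 shortens their overhangs. I'd expect no product visible on a gel, and any ranking from sparse reads could be mostly background.

The known fact is that Cas1 from a separate preparation shuts down this Cas4, so the booking must wait for a revised pilot. I'll titrate Cas4 alone around 5 µM, for about 30 minutes at 18 °C, since too much digestion destroys the duplex. Then 1 µM Cas1, 5–10 µM Cas2 and target will go in for 30 minutes at 30 °C. Once that gives a band, I'll sequence some junctions, whose structure I can't assume, and use the yield and scatter of those staged reactions to set reads and replicates.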